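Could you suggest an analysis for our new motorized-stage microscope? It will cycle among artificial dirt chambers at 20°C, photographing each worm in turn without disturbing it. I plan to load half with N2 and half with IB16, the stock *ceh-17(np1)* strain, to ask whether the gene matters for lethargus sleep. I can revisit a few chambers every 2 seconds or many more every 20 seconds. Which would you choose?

Most people would load more worms and compare total quiescence. IB16 can pass that comparison however many you image, because its genetic background suppresses the mutant's reduction in sleep. Outcrossed mutants sleep less, in shorter bouts.

Choose the 2-second cycle so that you can resolve bouts. Before imaging, check both strains by allele-specific PCR for *fln-2(ot611)*, which IB16 carries. The suppressor could be that allele or something else, so a negative PCR is no all-clear.

Mark a worm quiescent whenever it moves less than 1% of its body size between visits. Count still stretches longer than 6 seconds as sleep and everything else as motion. Then test whether sleep duration rises with the duration of the motion bout just before it, and whether the slopes differ between strains. Expect a rise in N2 and no detectable rise in the mutant, outcrossed or not.

Since crossing takes generations, do that analysis first. Then backcross to an *ot611*-free wild type, retaining *np1* and losing *ot611*, and image all three lines together before judging the gene.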